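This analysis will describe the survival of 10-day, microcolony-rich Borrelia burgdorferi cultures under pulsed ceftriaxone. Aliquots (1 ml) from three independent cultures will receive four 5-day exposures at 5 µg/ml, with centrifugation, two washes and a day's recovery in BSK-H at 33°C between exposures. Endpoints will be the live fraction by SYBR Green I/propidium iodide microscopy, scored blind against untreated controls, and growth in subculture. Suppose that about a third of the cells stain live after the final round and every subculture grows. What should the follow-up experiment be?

My first thought is that repeated spins and washes could remove cells, which I might mistake for killing. Losing a tenth per spin over nine spins would leave roughly 40%, and microcolonies probably pellet better than single cells. That could distort absolute counts and shift the live fraction. But handling cannot make a sterile culture grow, and losses would favour apparent eradication, so the finding of survival holds.

I also wonder whether green cells are merely intact rather than viable. Some may be, so I wouldn't call one third a survival rate, but growth in every subculture establishes that viable cells remain. Heritable resistance seems much less likely than tolerance, because ceftriaxone needs active wall synthesis and one day's recovery may not wake stationary aggregates.

I would conclude that this regimen fails to sterilise these cultures, and next test whether the microcolonies are responsible. I would repeat the pulses on intact ten-day cultures, gently dispersed ten-day cultures and log-phase cultures at matched cell numbers, measuring survivors by limiting dilution after dispersal and checking the MIC of the regrowth. Better killing after dispersal would implicate aggregation, while equal tolerance in both ten-day groups would implicate growth state. An unchanged MIC would support persistence.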